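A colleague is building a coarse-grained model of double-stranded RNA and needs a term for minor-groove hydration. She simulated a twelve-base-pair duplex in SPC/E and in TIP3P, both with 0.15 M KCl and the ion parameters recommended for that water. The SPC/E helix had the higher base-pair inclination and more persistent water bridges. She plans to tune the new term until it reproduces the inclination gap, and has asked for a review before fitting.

Her two topologies contain different potassium ions. The K⁺ supplied for SPC/E typically binds more at the phosphates and in the major groove, even at equal concentration, and is the likely main cause of the gap. Her hydration term would therefore absorb an ion effect, which no correlation with bridges could reveal.

Before fitting, she should run each water with the other's ions as diagnostic controls, keeping box size and ion numbers fixed. She should average inclination without the two outer pairs at each end and estimate noise from replicates.

Exchanging ions within each water gives two differences, both taken as SPC/E ions minus TIP3P ions. Their mean is the ion effect. Subtracting it from the original gap leaves the water effect, which is the most her term should be asked to explain. If the two differences disagree beyond noise, water and ions interact, and one additive term is doubtful.

She should also count K⁺ within about 3.5 Å of the RNA. Evidence for this explanation is limited, so she needs to see both binding and inclination follow the ion set.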